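A neuroscientist would naturally assume that two neurons with equal calcium signals are firing equally. I've been reading why that can fail. In mouse hippocampal slices, cells expressing the activity gene Fos produce less fluorescence per spike, and nobody knows why. Their firing in live animals is probably undercounted.

What I take from this is that totals can agree while both the count and the yield per event differ.

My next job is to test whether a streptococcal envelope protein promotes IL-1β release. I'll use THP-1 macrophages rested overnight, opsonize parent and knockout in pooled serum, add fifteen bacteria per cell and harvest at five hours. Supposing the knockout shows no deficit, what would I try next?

I would again be comparing totals whose components might offset each other. My spikes are ingested bacteria, and my fluorescence per spike is the IL-1β each induces. Macrophages may eat more of the knockout, especially with serum, so I could abandon a real contributor. The match is loose, though: bacteria can signal from outside, and opsonization can itself lower release. Dividing by a count won't do.

I'd stop assuming that equal multiplicity gives equal internal dose, and measure uptake alongside IL-1β for both strains, with and without opsonization. That means 30 minutes of contact, an hour of antibiotics, washing and plating lysates. I'd also test both with cytochalasin D, confirming by plating that entry is blocked. If more knockout gets in and blocking lowers release, masking is supported. If the verified block changes nothing, I won't attribute the result to uptake.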